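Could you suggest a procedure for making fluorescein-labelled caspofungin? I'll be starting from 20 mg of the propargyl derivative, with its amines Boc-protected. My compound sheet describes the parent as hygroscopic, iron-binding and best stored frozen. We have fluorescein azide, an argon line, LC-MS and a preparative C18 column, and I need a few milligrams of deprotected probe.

Plan around the fact that your starting material binds metal, while the coupling depends on a metal catalyst. With substrate in large excess, even a fraction of the molecules can occupy all of the catalyst and leave none for the reaction.

Here the copper would be surrounded by peptide hydroxyls and amides, none of which is covered by protecting the amines. A bare copper and ascorbate recipe could leave your whole batch unlabelled.

Boc-protected caspofungin can indeed give no product that way, probably through copper sequestration, so include a ligand from the start. The evidence is thin and other labs' results are mixed, so confirm the following on a milligram.

Dissolve the alkyne at about 8 mM in DMF under argon, with two equivalents of azide. Add premixed CuI and 2,2′-bipyridine, 0.2 equivalents each, and 0.4 of sodium ascorbate. These loadings are my estimate. After two hours at room temperature, look for a dye-absorbing peptide peak with the combined mass, including its doubly charged ion. Heat to 60°C if it's sluggish. Purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA, deprotect for two hours at room temperature in concentrated HCl and isopropanol (1:3), and repurify.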